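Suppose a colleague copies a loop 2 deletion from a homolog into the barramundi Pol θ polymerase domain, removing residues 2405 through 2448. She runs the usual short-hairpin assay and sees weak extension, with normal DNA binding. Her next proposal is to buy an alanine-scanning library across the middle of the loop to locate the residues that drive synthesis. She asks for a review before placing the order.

Weak extension arises with this construct because the cut takes out R2448, an arginine at the primer-contacting hinge. The loop body is dispensable for this reaction, so her library would search the wrong region. Normal binding cannot tell hinge from body.

She should first titrate wild type and her mutant beside an interior deletion, ΔP2402–P2441, and an add-back of the arginine alone, ΔV2405–M2447. Both retain about wild-type activity. Hold the library order, confirm that rescue, and direct the alanine substitutions to the hinge.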